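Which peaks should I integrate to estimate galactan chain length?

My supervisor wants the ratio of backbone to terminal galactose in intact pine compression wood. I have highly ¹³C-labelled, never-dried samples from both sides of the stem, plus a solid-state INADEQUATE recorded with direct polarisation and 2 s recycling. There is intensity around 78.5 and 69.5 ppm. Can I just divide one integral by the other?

That ratio would not give a chain length. Fast recycling favours mobile residues, while galactan in compression wood is fairly immobile and disordered, never-dried samples included. You may undercount the backbone, and its broad signals overlap other wall carbohydrates. Switching INADEQUATE to cross polarisation (CP) still leaves an incomplete assignment.

Find out which signals are galactan first. Measure your compression and opposite wood identically by CP proton-driven spin diffusion, using 30 ms mixing so that correlations stay mainly inside each sugar. Take the rows at 78.5 ppm (4-linked C4) and 69.5 ppm (terminal C4), and work out compression row − k × opposite row for each. Set k by matching cellulose at 89 ppm, then try values on either side. You want a complete galactose pattern that holds its position.

This identifies both residue types and shows where they overlap other polymers. Don't integrate the differences for your ratio, though, because the reference has its own galactan and differs in other ways. Get the number from methylation linkage analysis on separate material, remembering that other polymers can also contribute terminal galactose.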